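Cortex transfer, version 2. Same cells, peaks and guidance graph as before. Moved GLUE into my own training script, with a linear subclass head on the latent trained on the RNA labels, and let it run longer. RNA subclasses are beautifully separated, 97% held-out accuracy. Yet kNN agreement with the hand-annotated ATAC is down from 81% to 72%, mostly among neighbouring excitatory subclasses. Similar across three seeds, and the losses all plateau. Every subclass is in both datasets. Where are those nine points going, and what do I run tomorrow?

Most likely the head is costing you those points. Training GLUE with an RNA-label classifier tends to lower ATAC accuracy, even when every subclass is shared. The mechanism is uncertain, but it may separate RNA subclasses along directions the ATAC encoder cannot reproduce, so ATAC cells land between neighbours. RNA accuracy cannot detect that.

Tomorrow, keep the same three seeds and kNN settings, and score ATAC agreement and per-subclass recall at regular checkpoints:

1. Set the head weight to zero, which I expect to win. Recovering 81% implicates the head. An early peak followed by decline implicates longer training, so stop earlier.
2. If the head is responsible, leave it off. With spare time, try 0.1 and 0.01 times its weight, introduced after alignment settles, though that may only shrink the damage.
3. If zero never recovers, compare your script with stock GLUE, especially adversarial weighting and the pretraining and balanced fine-tuning stages in fit_SCGLUE.

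Keep some ATAC labels out of tuning, ideally whole donors. If nothing beats 81% by more than the variation between seeds, return to version 1 and train the classifier on its frozen latent.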